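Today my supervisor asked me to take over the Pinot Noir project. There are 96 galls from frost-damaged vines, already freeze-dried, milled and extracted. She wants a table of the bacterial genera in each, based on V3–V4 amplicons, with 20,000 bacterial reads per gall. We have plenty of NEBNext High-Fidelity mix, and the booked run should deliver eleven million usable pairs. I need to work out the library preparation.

Most people would reach for 341F/785R and delete plant reads afterwards. That would leave me very little, since chloroplast alone could take eight or nine reads in ten. I would rather stop it amplifying. A reverse primer with one 3′-terminal chloroplast mismatch can do that almost completely, without a blocker.

Simply changing the primer's end is not enough, though. My mix proofreads, so I should assume it will repair the mismatch and let chloroplast return. There is an unexplained exception with this very mix, but results differ between labs and I shouldn't stake a run on it. The editing evidence comes from other templates, which is another reason to test mine.

I'll begin by aligning against the vine's chloroplast and mitochondrial small-subunit genes, choosing a final base common to bacteria but absent at that position in chloroplast. The order will include a phosphorothioate bond between that base and its neighbour. Failing that, I'll use plain non-proofreading Taq from day one.

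Before submitting it, I'll run a database search demanding a perfect match over the last five bases. My supervisor must be comfortable losing nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes, or we need another strategy.

At the bench, I'll use adapter-bearing primers in one 30-cycle PCR, with 30 seconds at 98°C, 30 seconds at 58°C and a minute at 65°C, and then gel-purify.

Next I'll sequence five varied extracts with both standard and protected primers. I'll sort reads into bacteria, chloroplast and mitochondria, confirming the last two against vine references. Unless chloroplast is practically gone, I go back to the alignment, bond and enzyme.

Only with that confirmation will I pencil in 30–90% bacterial reads, the leftovers being chiefly mitochondrial. The range is tentative, and poorly colonised galls could do worse. Capacity equals usable pairs times bacterial fraction, divided by depth times pooling margin: 11,000,000 × 0.3 / (20,000 × 1.5) = 110. All 96 would fit, but I'll redo the sum with my lowest pilot fraction and consider a mitochondrial blocker if mitochondria leave me short.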